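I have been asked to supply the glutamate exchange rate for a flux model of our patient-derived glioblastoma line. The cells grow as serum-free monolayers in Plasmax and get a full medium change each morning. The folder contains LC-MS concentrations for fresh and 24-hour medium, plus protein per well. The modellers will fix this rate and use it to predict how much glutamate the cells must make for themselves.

Before I divide anything by 24, I need to know how long there was glutamate to take up. Plasmax supplies only about 100 µM, and these astrocyte-like cells can clear that in about 3 hours through the transporter SLC1A2. The daily average would be about 4 µM per hour, while the real early fall could be 30 or more. I would be handing the modellers our feeding schedule disguised as a flux.

If the spent samples sit at the assay floor, I will label that rate a lower bound. Findings differ between labs, so I should check our line by sampling at 0, 0.5, 1, 2, 3, 6 and 24 hours, with cell-free wells alongside. I will fit only the early straight portion, well above the detection limit, and subtract the cell-free loss. That fall in µM per hour, times mL of medium, divided by mg of protein, gives nmol per hour per mg.

Meanwhile, I will ask them to model two states: about 3 hours of rapid uptake, then about 21 hours with almost no external glutamate.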